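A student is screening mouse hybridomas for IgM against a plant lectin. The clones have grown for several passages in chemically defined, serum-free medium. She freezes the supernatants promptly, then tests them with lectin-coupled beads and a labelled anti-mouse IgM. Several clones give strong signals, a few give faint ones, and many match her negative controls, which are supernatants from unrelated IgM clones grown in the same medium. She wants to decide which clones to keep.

**1. When can a bead assay hide a weak IgM signal through complement interference?**

This can happen in fresh or promptly frozen serum. Active complement probably attaches to captured antibody and obstructs detection, so faint samples read negative although bright ones remain positive. The remedy there is 56°C for 30 minutes, followed by testing at low dilution against negatives heated the same way.

**2. Should she heat her supernatants?**

No. Her medium is serum-free, so it supplies no working complement system. Heating would add handling and some risk to the IgM. Even for serum, experience varies among laboratories, and anyone testing later mouse bleeds should check heated against unheated portions first.

**3. How should she choose clones?**

She should use the ordinary reading. The cutoff is the mean plus three standard deviations of about 25 negative supernatants at the same dilution. She should keep clones that exceed it and leave antigen-free beads near background, then retest borderline ones. The remainder are recorded as having no binding detected under these conditions.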